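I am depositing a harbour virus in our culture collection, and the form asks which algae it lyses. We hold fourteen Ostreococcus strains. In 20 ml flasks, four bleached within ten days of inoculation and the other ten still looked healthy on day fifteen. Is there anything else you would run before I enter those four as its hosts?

Yes, run plates, because strains that survive in flasks can still clear in soft agarose. Divide exponentially growing starters of all fourteen between fresh flasks and lawns in 0.15% agarose medium, keeping lysate, light and temperature identical. Give each lawn two 3 µl drops of lysate and score it a week later. Track the flasks for fifteen days again, since plates occasionally miss lysis too. Wherever the answers differ, repeat with serial dilutions and check for individual plaques, which indicate propagation. On the form, enter flask hosts and plate hosts separately.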